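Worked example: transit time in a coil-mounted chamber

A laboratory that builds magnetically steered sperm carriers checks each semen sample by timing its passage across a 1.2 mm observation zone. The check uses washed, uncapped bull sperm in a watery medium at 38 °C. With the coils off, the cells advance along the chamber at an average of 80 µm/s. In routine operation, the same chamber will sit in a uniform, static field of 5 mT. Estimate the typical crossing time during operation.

Divide distance by the measured speed: 1,200 µm ÷ 80 µm/s = 15 seconds.

A speed recorded with the coils off can mislead when the sperm head sits in a magnetic cap. A steering field then restrains the cap and can raise speed roughly 1.6-fold, probably because the flagellum changes its waveform when the head is held. These cells, however, are uncapped, so a field of a few millitesla has no appreciable grip on their heads. The measured speed carries over to routine operation, and 15 seconds stands as the estimate.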